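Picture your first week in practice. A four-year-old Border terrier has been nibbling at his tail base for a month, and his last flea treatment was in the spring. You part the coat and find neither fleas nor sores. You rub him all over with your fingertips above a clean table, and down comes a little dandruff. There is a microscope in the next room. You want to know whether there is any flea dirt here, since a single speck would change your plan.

Before you reach for the oil, pick out the hair and any bloody crusts and make two equal piles. Scatter the first on white blotting paper, add three drops of water and give it ten minutes to dry. While you wait, mount the second in liquid paraffin and cover the whole slide preparation, row by row, at ×40 overall. You want dark red commas or round grains, and you can note mites too. Now flick the back of the paper and look for reddish halos. One halo or one typical grain is enough. Write "not detected" only when both are blank.

Why bother with paper when you own a microscope? Because a tiny fragment in oil hides among the dandruff, while on paper its blood spreads out where you can see it. Expect the slide to miss nearly half of the dogs you could detect, mostly those with traces. Paper misses far fewer, so choose it if you can do only one. The evidence is limited, though, and any blood can stain, so look for scratches whenever paper alone is positive.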